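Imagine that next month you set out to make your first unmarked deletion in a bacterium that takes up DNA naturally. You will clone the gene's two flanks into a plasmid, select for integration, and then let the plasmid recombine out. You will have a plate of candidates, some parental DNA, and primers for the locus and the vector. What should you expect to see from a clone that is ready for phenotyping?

Most people look for a short band across the locus and no band from the vector, but those results cannot show that the gene has left the genome. One reaction inspects a single address, and the other inspects the backbone. A clone made this way can retain a copy elsewhere and pass both. If the copy is expressed, you might decide that an important gene does nothing.

The evidence is thin, just a passing observation with pMAD in Bacillus subtilis 1A700. We do not know the cause or the frequency, and it may depend on the strain or locus. In your organism, treat it as a risk worth one extra primer pair, without assuming that the mutants in your freezer are faulty.

So here is what you do. First, purify your candidates to single colonies and confirm the deletion junction by PCR. Second, confirm by PCR that the plasmid is gone.

Third, and this is the step to remember, look for the gene itself. Begin by trying PCR with both primers wholly inside the sequence you removed, away from anything shared with paralogs. That pair needs no particular neighbors, so it can find its target at any address. Parental DNA must give a product, and a tube without template must give none. Amplify an unrelated locus from every candidate too, because bad DNA also gives an empty lane.

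Fourth, if you see the internal band, restreak and test fresh DNA. A band that vanishes suggests a mixture or contamination. If it stays, discard the clone. Fifth, if every candidate stays positive, sequence the product and then the genome, looking for cross-priming, a duplication or signs of selection to keep the gene. Finally, if you build the strain in several rounds, recheck every deletion at the end.

Unless deep genome sequencing or a controlled Southern blot with an internal probe already shows that the gene is absent, begin phenotyping only when you have a correct junction, no vector and a negative internal PCR with working controls.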